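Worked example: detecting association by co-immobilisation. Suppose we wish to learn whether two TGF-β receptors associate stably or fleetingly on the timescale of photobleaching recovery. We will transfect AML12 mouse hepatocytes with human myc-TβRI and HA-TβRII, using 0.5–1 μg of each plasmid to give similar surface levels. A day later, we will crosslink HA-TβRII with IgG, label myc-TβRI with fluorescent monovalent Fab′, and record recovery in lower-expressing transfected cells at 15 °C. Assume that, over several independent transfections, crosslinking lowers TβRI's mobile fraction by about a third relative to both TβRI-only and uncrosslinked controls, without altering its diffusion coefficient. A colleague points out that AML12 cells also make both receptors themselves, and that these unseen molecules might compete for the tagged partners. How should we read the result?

Photobleaching recovery measures how much of a labelled protein can move and how quickly it moves. Crosslinking turns HA-TβRII into an anchor. If TβRI stays attached throughout the recording, it drops out of the mobile fraction, while unbound TβRI diffuses normally. If it attaches and detaches repeatedly, each molecule is only delayed, so the diffusion coefficient falls while the final extent of recovery is preserved.

The cells' own receptors carry no tags, so they are neither seen nor directly crosslinked. Native TβRII could keep some labelled TβRI away from the anchors, and native TβRI could occupy some anchors. Both would shrink the drop in mobile fraction, and neither would make brief encounters look long-lived. The native receptors are also present in both controls. Competition could matter if we had found no effect, or wanted an absolute binding affinity, but here a clear effect has appeared despite whatever competition exists.

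We should therefore read the result as stable association. About a third of the otherwise mobile myc-TβRI is held in complexes with HA-TβRII that outlast the recovery measurement at 15 °C, and the unchanged diffusion coefficient gives no sign of appreciable fleeting binding among the rest.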